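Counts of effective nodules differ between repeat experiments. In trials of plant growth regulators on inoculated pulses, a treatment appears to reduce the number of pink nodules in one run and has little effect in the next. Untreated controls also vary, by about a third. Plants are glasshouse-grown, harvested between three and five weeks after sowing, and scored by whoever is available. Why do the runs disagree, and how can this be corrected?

The likeliest cause is inconsistent harvest age. Nodules are still forming and turning pink between three and five weeks, so a regulator that merely delays nodulation looks inhibitory early and harmless later. Fix the harvest at, say, 28 days after inoculation, ideally with a second at 42 days to distinguish delay from lasting inhibition.

Scoring comes next, since people draw the line between pink and white differently. Have one person score coded plants, cutting nodules open against a reference photograph, and record total as well as pink counts. If you test cytokinins on chickpea, check a sample for infected cells in sections stained with toluidine blue, since these hormones can induce uninfected pseudonodules that turn pink with age and inflate later counts.

Glasshouse conditions and inoculum probably explain much of the rest. Standardise the rhizobial dose, use nitrogen-free feed, apply fresh regulator at the same growth stage, and log pot temperature, keeping it below about 28°C for cool-season pulses.

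To tell these apart, plot your existing counts against harvest age, scorer and season, then have everyone score the same twenty roots independently.

Controls varying by a third is common for nodule counts, so small trials can easily miss a real effect. Use ten to twelve pots per treatment in randomised blocks, and analyse at least three runs together, testing the treatment-by-run interaction. If disagreement persists, move to a growth cabinet and use nodule dry mass and shoot nitrogen, which depend less on judgement.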